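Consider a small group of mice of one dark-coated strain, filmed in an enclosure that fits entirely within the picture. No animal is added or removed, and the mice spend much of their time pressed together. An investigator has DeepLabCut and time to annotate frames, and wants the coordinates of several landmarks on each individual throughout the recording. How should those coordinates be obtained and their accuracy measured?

The telling detail is that every frame contains the same animals, however tightly they pack. With N mice and K landmarks, F frames hold T = N × K × F true points.

Each true point comes out of a tracker as correct (C), misplaced (M), given to the wrong mouse (W), or omitted (O). Thus T = C + M + W + O. When look-alike animals crowd, multi-animal DeepLabCut drops keypoints, so O grows. A score based on predicted points, C/(C + M + W), contains no O and conceals the loss. The score must therefore be C/T, with M and W reported separately.

Since N is constant, the group can be described as one object with N × K named parts. That fits a single-animal project, which outputs every named point. To name those parts consistently, the mice must be distinguishable in the image, which leads to this procedure.

1. Hand-label contact scenes and withhold them from all training.
2. Run multi-animal tracking with six points per mouse, since using only two risks failed track stitching. Compute C/T. Stop if it is good enough, and continue if omissions dominate.
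3. Correct identity swaps, then draw two tracked points per mouse onto the video in that individual's color.
4. Create a single-animal EfficientNet_b0 project with parts such as `red_nose` and `blue_nose`.
5. Label by marker, estimating parts covered by other mice. Train and predict on marked video, adding about 200 frames per round until held-out accuracy levels off.

Setting O to zero does not mathematically force C upward, because an omission could become a misplacement. In practice, for small groups of black mice in version 2.2.3, C does rise, and M sometimes rises too. The gain might come from the compulsory output, the different network or the corrected markers. Newer versions need checking.

Score both trackers on the withheld scenes, and adopt the marked one if C/T is higher and M is tolerable.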